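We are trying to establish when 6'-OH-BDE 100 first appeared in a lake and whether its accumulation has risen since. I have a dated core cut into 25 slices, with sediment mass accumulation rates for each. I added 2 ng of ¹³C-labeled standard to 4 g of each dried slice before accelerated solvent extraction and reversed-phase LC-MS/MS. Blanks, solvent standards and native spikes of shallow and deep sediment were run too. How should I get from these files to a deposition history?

Ordinarily you would integrate at the standard's retention time and convert to fluxes, but that could make the compound's arrival look too recent. Native and labeled 6'-OH-BDE 100 both convert to an unidentified, slightly earlier-eluting OH-pentaBDE, and your extraction increases the conversion. In weak slices the remaining parent may be undetectable, which no internal standard can correct. Build the history from both peaks.

1. Overlay your extracted spikes on a solvent standard. Note the product's offset in both channels and estimate how much converted, as there is no established fraction.
2. Open the window to cover both peaks plus retention shifts. Matrix changes down a core, so find the pair afresh in each injection's labeled channel.
3. Keep native peaks only where they coelute with a labeled partner and show the confirmation transition. Other peaks may be different OH-pentaBDEs. Always examine the product position, including in slices with no parent.
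4. Add parent and product areas in each channel, then take R as the native sum divided by the labeled sum. Treat standards and blanks identically.
5. Fit the standards to R = a × (native/labeled concentration ratio) + b. Each slice's concentration is [(R − b)/a] × 2 ng/4 g.
6. Compare the product's proportion in the two channels. A discrepancy points to unequal conversion, standard impurity or a coeluting isomer. Mark detections based solely on product, especially if one sets your earliest date.
7. Calculate label and native spike recoveries from the sums. Similar response of parent and product has not been verified, and concentrations could still be little more than half the true value.
8. Multiply each concentration by its mass accumulation rate in g/cm²/year to obtain ng/cm²/year, and plot against age.

Show recoveries and detection limits beside the profile. If shallow and deep spikes recover differently, part of any trend may be analytical.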